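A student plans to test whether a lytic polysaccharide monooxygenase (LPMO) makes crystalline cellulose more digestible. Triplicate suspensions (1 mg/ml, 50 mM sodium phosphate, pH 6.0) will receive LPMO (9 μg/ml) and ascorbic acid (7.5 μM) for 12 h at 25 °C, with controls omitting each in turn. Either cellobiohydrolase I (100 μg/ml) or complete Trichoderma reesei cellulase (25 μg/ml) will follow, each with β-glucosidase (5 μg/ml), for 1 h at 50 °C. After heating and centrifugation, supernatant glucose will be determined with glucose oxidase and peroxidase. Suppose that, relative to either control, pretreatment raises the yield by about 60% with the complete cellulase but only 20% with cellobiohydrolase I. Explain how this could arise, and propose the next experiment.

Let's start with what we measure. Glucose oxidase turns free glucose into peroxide, which peroxidase turns into colour. Our cellulose contains about 6 mM glucose units, so a rough conversion of 3–10% would give 200–600 µM glucose.

Could the pretreatment chemistry distort that colour? Ascorbate can consume the signal, and LPMO can generate peroxide, but both effects are limited by just 7.5 µM reductant. Oxidised sugars that escape detection are similarly scarce. These effects are too small to explain a 60% gain.

Now suppose the solid became no more digestible at all. LPMO would still release some oligosaccharides, which β-glucosidase could convert to glucose, and neither omission control would reproduce that. At roughly one cut per ascorbate and a few glucose units per fragment, we get perhaps 20–30 µM at most, and probably less because many cuts release nothing. On a 300 µM baseline, our gains would be 60 and 180 µM. Soluble fragments could thus contribute to the smaller gain, but are unlikely to explain the larger. We should compare absolute gains too, since the two baselines may differ.

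Why would the mixture benefit more? LPMO nicks and loosens crystalline surfaces. Cellobiohydrolase I works mainly from reducing ends, and C1 oxidation leaves those new ends chemically altered. The mixture also has cellobiohydrolase II to use the new non-reducing ends, and endoglucanases to attack loosened chains.

Our likeliest reading is therefore a real increase in digestibility, best exploited by enzymes other than cellobiohydrolase I. Next, we would wash pretreated and control solids and digest them with cellobiohydrolase I, cellobiohydrolase II and endoglucanase, singly and combined at matched loadings, following glucose over time with β-glucosidase present. We would also give the pretreatment supernatant β-glucosidase alone. We expect the benefit to stay with the solid and to be greatest where cellobiohydrolase II or endoglucanase is included.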